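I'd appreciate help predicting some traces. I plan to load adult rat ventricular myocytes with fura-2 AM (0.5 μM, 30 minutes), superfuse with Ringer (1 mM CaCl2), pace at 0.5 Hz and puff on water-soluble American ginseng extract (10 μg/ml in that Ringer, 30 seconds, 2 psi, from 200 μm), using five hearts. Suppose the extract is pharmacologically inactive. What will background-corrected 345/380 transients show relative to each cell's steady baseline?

With an inactive extract, I only need to ask whether the delivery itself could change the signal. Myocytes can respond to fluid shear, so a strong jet at close range could alter calcium release or move the cell. Here, though, the pressure is only 2 psi, about 14 kPa, and nearly all of it is spent driving fluid through the tip. Assuming an ordinary tip a few micrometres wide, I roughly estimate flow of millimetres per second at 200 μm, comparable to the superfusion itself. That gives shear of around a tenth of a pascal or less, whereas I would expect clear calcium effects to need something nearer a pascal. A much wider tip or closer approach could matter, but this arrangement is gentle.

I also wonder about the carrier, but it is the same Ringer with the same 1 mM calcium and no organic solvent. At 10 μg/ml, the extract adds far less than a milliosmole per litre, too little to produce an osmotic response. Plant constituents can absorb or fluoresce under ultraviolet light, but such a dilute, thin layer should contribute very little beside the cell's fura-2 signal. Ratioing also suppresses most effects of small movements.

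I therefore expect the roughly 15 transients during each puff to look like those before it, with one rapid rise and decay every two seconds. Diastolic ratio, amplitude, time to peak and decay time should all stay at about 100% of each cell's baseline, within a few percent of noise and slow drift, with no consistent change at puff onset or washout across the five hearts. A Ringer-only puff should look equally flat and would document that for your rig.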